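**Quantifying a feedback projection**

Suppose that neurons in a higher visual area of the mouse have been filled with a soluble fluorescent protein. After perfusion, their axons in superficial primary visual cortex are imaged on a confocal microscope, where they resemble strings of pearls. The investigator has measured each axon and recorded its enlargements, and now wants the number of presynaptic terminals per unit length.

Most people first divide enlargements by length, perhaps discarding small ones. However, even large enlargements can lack synapses, and some synapses lie between them. To obtain terminal density, multiply the raw density by p/s, where p is the proportion of enlargements that are synaptic and s is the proportion of terminals detected optically. Evidence differs among laboratories and supports no universal factor, so determine both proportions by electron microscopy of your own imaged axons. Otherwise, publish raw varicosity density alongside a sensitivity range that states the values assumed for each proportion.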